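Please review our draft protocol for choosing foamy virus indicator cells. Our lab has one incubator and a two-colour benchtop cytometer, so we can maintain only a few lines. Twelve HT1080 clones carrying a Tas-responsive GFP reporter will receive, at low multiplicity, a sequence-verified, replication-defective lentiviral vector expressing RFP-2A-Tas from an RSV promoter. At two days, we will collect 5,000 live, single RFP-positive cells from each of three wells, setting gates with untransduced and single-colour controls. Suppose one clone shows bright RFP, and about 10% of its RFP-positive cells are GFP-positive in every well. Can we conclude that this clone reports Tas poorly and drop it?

My first question is whether a red cell really contains working Tas. RFP and Tas are translated from one reading frame, and the vector is sequence-verified, so bright RFP is good evidence that Tas is being made. The 2A peptide does leave a proline on Tas and can yield some unseparated fusion protein, either of which might reduce activity. However, all twelve clones receive the same construct in the same parental background, so a defect of that kind should depress the whole panel.

Could delivery be misleading me? Lentiviral particles can carry over fluorescent protein, but that is unlikely to produce bright cells two days after a low-multiplicity exposure. Low multiplicity also means mostly single integrations, limiting Tas overload and vector toxicity. The RSV promoter could vary in strength between clones, but bright RFP argues against weak expression here, and gating on red cells removes differences in transduction efficiency.

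The fluorescent label could interfere too, since some red proteins emit a little green. The single-colour controls address that spillover, while the live and singlet gates remove dying cells and mixed doublets. Sampling error is negligible: 10% of 5,000 is 500 cells, with a standard error of about 0.4 percentage points, and all three wells agree.

Two days might catch a slow reporter before its peak, but RFP has had time to accumulate, GFP matures quickly, and a sluggish response is itself a drawback in an indicator. Silencing, a poor integration site or a mixed clone could each explain the result. I don't need to distinguish them, because each leaves a line that misses about nine in ten Tas-expressing cells, and incubator space is scarce.

I see little risk of discarding a good indicator through an artefact of this design. I would run the protocol as drafted and drop this clone in favour of the better responders in the panel.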